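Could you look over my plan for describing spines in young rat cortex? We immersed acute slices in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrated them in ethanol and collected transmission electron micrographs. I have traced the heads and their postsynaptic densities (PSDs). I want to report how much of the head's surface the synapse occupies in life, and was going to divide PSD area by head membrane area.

That fraction could come out about 50% too high, because your processing can shrink heads while sparing PSDs. Scaling both together would preserve the error.

Provisionally multiply head diameter by 1.22, membrane area by 1.49 and volume by 1.81. Keep PSDs as measured, then divide.

These are mouse values, and laboratories disagree, so check them against high-pressure-frozen, freeze-substituted tissue, splitting each new rat's slices between preparations. Fit the multiplier k that aligns fixed head profile areas with frozen ones, use it in place of 1.49, and compare PSD lengths separately.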